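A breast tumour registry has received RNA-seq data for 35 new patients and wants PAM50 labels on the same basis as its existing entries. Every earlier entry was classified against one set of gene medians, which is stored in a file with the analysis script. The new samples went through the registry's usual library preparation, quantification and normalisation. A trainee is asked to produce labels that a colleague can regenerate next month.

**1. What is the usual approach, and what is its flaw?**

Log2 expression is centred on gene medians from a random subset that is 60% oestrogen receptor positive, and each tumour takes its best-correlated centroid. Because many tumours nearly tie between two centroids, drawing another subset changes roughly one call in twenty. When building a reference, one therefore classifies provisionally, recentres on the equally weighted average of the subtype means, and classifies again.

**2. Will that flaw prevent the colleague from getting the same labels?**

No, it will not. The medians come from a stored file, so nothing is drawn and the reference cannot shift between runs. The file also suits the new samples, since their processing matches. Rebuilding it would put new and old entries on different footings.

**3. How should the trainee proceed?**

The trainee should subtract the stored medians from each sample's log2 values, compute Spearman correlations with the five centroids, and assign the highest, as usual. The labels will repeat exactly, although that alone does not prove them biologically correct.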